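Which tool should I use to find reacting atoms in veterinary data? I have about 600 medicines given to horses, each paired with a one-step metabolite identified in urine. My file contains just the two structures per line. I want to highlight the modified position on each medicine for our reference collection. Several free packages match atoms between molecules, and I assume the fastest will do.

Start with maximum common substructure (MCS) alignment. Your lines omit co-reactants, and RXNMapper can fill a newly added group with existing atoms, inventing bond changes. That is probably why it tends to lose around twenty points of exact accuracy against MCS and give about threefold more partly right labels. LocalMapper roughly equals MCS, so some learned tools are fine. Evidence is limited, so hand-label a random subset and count exact, partial and neighbour-only matches separately. Accepting any overlap hides the problem. Check partial matches for original atoms mapped into added groups.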